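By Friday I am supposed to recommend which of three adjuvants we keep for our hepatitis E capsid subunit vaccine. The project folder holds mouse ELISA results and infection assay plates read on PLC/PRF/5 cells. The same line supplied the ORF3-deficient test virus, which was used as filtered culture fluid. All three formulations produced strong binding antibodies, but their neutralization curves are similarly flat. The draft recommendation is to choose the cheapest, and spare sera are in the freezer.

I do not think we have measured a tie yet. An inaccessible capsid would flatten every curve, however different the sera were. Whoever chose this mutant probably expected it to be naked, but from PLC/PRF/5 cells it emerges cloaked in host membrane and needs the same detergent step as wild type.

I will request a repeat with 0.2 mL of 10% (w/v) sodium deoxycholate added to 1.8 mL of clarified fluid. After 2 hours at 37°C, we will concentrate the virus on a 50 kDa polyethersulfone membrane for 10 minutes at roughly 3,300 × g. We also need a virus-free toxicity control, extra buffer exchanges if it fails, and a fresh focus titer.

This behavior is not established for every strain, so known positive and negative sera go first, against both detergent-treated and mock-treated virus. Once those behave, each mouse gets a 50% endpoint at the same infectious dose, and I can compare group geometric means with confidence intervals.

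Friday's memo will defer the choice until then. It will also explain that ranking anti-capsid responses leaves protection against enveloped virus in blood untested.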